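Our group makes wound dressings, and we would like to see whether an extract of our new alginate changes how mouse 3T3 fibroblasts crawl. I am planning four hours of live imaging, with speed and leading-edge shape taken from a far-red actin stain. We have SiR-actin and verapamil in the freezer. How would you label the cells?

Use SiR-XActin instead. In live HeLa cells, SiR-actin causes blebs and actin aggregates even at 100 nM, sooner with verapamil, and slows migration at 500 nM. Not every line blebs, but those changes would corrupt both your readouts, so don't assume that 3T3 cells are spared. SiR-XActin largely avoids them in HeLa and labels 3T3 efficiently without verapamil. Add it at 500 nM to the extract and control dishes about two hours ahead, omit verapamil, and film with excitation near 652 nm without washing.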